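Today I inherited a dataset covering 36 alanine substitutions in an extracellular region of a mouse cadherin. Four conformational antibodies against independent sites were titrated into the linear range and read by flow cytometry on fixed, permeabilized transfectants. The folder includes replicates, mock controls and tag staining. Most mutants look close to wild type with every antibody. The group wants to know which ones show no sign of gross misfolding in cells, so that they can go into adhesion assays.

A hasty list could pass defective mutants if their binding had been measured only after detergent extraction and lectin capture. Those steps may favor certain molecules or change epitope exposure, so a reassuring lysate result needs confirmation on membrane-associated protein.

Does that concern reach this dataset? These antibodies were applied to cells, and the cadherin was never extracted into a lysate or enriched on a plate. The measurement already concerns the material the group is asking about. The titrations also make masking by excess antibody unlikely. I can score the data as usual without ordering another binding assay.

For each antibody I will take 100 × (mutant − mock)/(wild type − mock). Constructs with less than about 40% of the wild-type tag signal go into a separate low-expression group. Among the rest, any with all four antibodies below 50% get marked as possibly misfolded, and I will consult the replicates for borderline values.

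Those that retain binding go forward to the adhesion assays, described as showing no global folding defect by cell staining.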